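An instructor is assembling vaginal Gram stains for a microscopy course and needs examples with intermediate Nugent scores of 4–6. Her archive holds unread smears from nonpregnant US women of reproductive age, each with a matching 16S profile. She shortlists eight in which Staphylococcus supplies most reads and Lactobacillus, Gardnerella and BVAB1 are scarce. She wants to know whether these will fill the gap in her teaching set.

**1. Which category is likeliest for these slides?**

They are likeliest to score 0–3. The rules suggest 4–6, because missing lactobacilli earn four points and cocci earn none. However, communities dominated by Staphylococcus, like those dominated by Enterococcus, most often fall one category lower. Her shortlist is therefore a poor source of intermediate slides.

**2. How can so few Lactobacillus reads accompany a low score?**

Reads give proportions, whereas the microscopist counts cells. One to four Lactobacillus-like rods per field score just 2 when other scored forms are absent, however many cocci surround them. This explanation is plausible but untested.

**3. How should she choose her slides?**

She should match taxon names to a fixed reference such as VALENCIA and assign each profile to its most similar subtype, probably IV-C4 here. Because evidence for this rare subtype is thin, she should have smears scored blind and tabulate categories by subtype, counting women as well as slides. She can then search the subtypes that actually yield 4–6, keeping only slides with confirmed scores.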